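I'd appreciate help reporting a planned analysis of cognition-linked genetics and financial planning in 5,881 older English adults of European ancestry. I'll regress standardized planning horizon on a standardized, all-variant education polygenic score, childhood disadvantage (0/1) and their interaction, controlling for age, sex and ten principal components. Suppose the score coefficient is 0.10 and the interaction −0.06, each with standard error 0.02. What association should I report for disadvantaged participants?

With disadvantage coded 1, the score coefficient describes the reference group, and the disadvantaged slope is 0.10 − 0.06 = 0.04. These slopes correspond to roughly 1% and 0.2% of outcome variance, respectively.

One concern is that an education score captures personality and family environment as well as cognition. Those contributions could be a substantial share of so small a slope, which would matter for a claim that cognitive ability causes longer planning. They cannot change the requested quantity, however, because an association with the score includes everything that the score captures. It simply needs to be named accurately.

Precision also needs care. Treating the two errors as independent gives 0.028, but the coefficients are negatively correlated. The slope's variance is the sum of their variances plus twice their covariance. As a rough guide, 5,881 people give a standard error of 0.013, and a subgroup of 2,000 to 3,000 gives about 0.02. The interaction's error should exceed that of either slope, so the two quoted values of 0.02 are too coarsely rounded to yield an interval. Refitting with disadvantage reverse-coded gives it directly.

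The result to report is that, among disadvantaged participants, a one standard deviation higher education polygenic score is associated with a 0.04 standard deviation longer planning horizon, adjusted for the listed covariates. This compares with 0.10 in other participants, a difference of −0.06. The refitted confidence interval should accompany it, and its lower limit will probably lie near zero.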